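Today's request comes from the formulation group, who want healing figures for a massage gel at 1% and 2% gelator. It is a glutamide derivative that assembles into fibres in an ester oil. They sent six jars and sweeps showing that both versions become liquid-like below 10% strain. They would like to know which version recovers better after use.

I first need to decide how hard to break these. Using 100% is tempting, since both will certainly flow. But a flowing gel can probably retain enough network to knit together again. Both could look excellent there and still lose most of their stiffness under a hand, which shears far harder. So I'll go to 700%.

My settings will be 1 Hz and a 0.05% probe, provided that is linear for both. Once G′ is steady, I'll run 3-minute bursts at 100%, 200% and so on to 700%, probing for half an hour after each. Every recovered modulus gets divided by the untouched value and multiplied by 100.

Could repetition alone explain a decline? To find out, I'll cycle unused material three times at 100%, and other portions at 700% and wherever about half the modulus returned. Ten minutes' breaking and fifty recovering should do, with longer rests throughout if needed.

I'll watch for expelled gel and recheck weak recoveries at a second gap. Support for exactly 700% is slim, so they'll get the full curves and conditions, with my recommendation weighted toward severe shear.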